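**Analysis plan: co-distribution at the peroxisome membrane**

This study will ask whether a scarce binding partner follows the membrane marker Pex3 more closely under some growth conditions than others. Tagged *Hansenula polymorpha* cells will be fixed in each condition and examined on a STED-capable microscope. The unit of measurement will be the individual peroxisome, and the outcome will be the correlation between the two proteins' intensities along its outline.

**Acquisition.** Pex3 will carry HaloTag, which labels it more densely than SNAP-tag, and will be imaged by STED with silicon rhodamine. The partner will carry GFP and be recorded simultaneously in confocal mode.

**Rationale.** Using STED for both is not automatically better. In this yeast, the scarce partner Atg30 gives a weak, sparse STED signal even with HaloTag. That suffices for a general location, but an intensity profile needs more. Independent noise shrinks correlations, so conditions that alter abundance could seem to alter colocalisation.

**Calculation.** We will fit a circle to each STED ring and sample both channels along it, using a band twice as wide for GFP. After moving-average smoothing, we will calculate Pearson's r per organelle.

**Interpretation.** Conclusions will apply at confocal resolution. In glucose-grown cells, Atg30-GFP is sometimes barely detectable and the peroxisomes are too small for confocal imaging to resolve, so we will not read a near-zero r in such cells as independence. Every comparison will present partner intensity together with r.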